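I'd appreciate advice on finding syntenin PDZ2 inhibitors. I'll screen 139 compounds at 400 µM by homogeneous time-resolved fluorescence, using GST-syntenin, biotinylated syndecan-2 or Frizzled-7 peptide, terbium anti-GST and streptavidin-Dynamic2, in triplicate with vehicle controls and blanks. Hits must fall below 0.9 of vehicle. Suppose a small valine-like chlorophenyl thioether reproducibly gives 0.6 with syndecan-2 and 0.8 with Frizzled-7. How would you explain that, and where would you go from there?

If I imagine this hit eventually proving false despite good vehicle wells and blanks, I arrive at the one thing neither contains, which is the compound. At 400 µM, it might quench fluorescence or disturb the antibody or streptavidin interactions. Could that give 0.6 and 0.8? A small chlorophenyl thioether has no extended chromophore, so it should absorb little at the excitation or emission wavelengths, and the usual acceptor-to-donor ratio corrects much of any attenuation. It does not resemble biotin either. Both assays also share their detection reagents, so with comparable signal windows I would expect similar losses. Even if the entire Frizzled-7 decrease were interference, syndecan-2 would still be at 0.6/0.8, or 0.75. Interference therefore looks unlikely as the main explanation.

I also wonder about aggregation, but a fragment this small, particularly if it carries a free carboxylate, is not a strong candidate. Meanwhile, its structure suggests a specific mechanism. PDZ domains recognize a terminal carboxylate and a hydrophobic side chain, which a valine-like compound could mimic while its chlorophenyl group occupies a neighbouring hydrophobic pocket.

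I would be more careful about calling the difference selectivity. One competitor at one site can displace two peptides unequally because their affinities and concentrations differ. Assuming simple inhibition curves, I get rough IC50 values of 0.6 mM and 1.6 mM, a gap those differences could easily explain.

My reading is that this is a real, weak competitor of peptide binding, probably at the PDZ2 groove, and worth pursuing. I would run dose responses with fresh, pure compound against both peptides, including biotinylated GST as a routine detection counterscreen. I would then confirm binding to isolated PDZ2 versus PDZ1 by NMR, since GST-syntenin does not identify the domain, and seek a co-crystal structure to guide analogues. Once potency improves, I would test syntenin-dependent exosome release in cells.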